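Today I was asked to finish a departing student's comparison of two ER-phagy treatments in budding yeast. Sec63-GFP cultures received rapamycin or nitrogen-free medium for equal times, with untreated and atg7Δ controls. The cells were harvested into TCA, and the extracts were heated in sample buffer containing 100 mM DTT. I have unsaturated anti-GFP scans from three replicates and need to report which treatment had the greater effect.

The DTT appears only in the sample buffer. In living cultures it can inhibit vacuolar proteolysis, making delivered ER look undelivered and forcing a comparison by microscopy. These cells were already dead when they met it, so it could not have affected GFP release.

I can quantify the scans as usual. For each lane I will subtract background and calculate free GFP / (free GFP + full-length Sec63-GFP). Then I will confirm that processing depends on Atg7 and compare the increases over untreated cells, showing the spread among replicates.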